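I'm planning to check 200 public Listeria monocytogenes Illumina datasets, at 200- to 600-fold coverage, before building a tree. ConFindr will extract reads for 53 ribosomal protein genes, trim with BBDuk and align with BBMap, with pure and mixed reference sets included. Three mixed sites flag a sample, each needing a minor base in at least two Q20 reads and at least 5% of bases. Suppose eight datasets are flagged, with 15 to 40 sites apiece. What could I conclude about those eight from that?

The obvious reading is that those eight contain reads from more than one strain. Listeria is haploid and these genes are nearly all single-copy, so a pure isolate should give one base at each position, and 15 to 40 mixed sites is far beyond the cutoff of three.

What could undo that is the depth. At several hundred-fold coverage, two reads sharing the same error will turn up all the time, so if that were the only requirement, I'd worry that you were just flagging deep datasets. But the minor base also has to reach 5%, which means about 10 reads at 200-fold and 30 at 600-fold. A Q20 base has roughly a 1% chance of being wrong, most retained bases are much better than that, and the errors are split among three alternatives. Even at Q20 throughout, you'd expect only around one or two reads with a particular wrong base. Extra depth actually makes a chance excursion to 5% less likely. A systematic error or a mismapped paralogue could produce the odd site, but hardly dozens, and anything built into the pipeline should also appear in your pure references and across the other 192 datasets.

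So the obvious reading holds. With the reference sets behaving as expected, you can conclude that the eight are mixed, most likely with a second Listeria strain contributing around 5% or more of the reads. The number of sites mainly reflects how different the strains are, while the minor base fraction tells you roughly how much of the second one is there. The result doesn't say whether the mixing happened in the culture, the library preparation or the sequencing run. I'd leave those eight out of the tree, or replace them with clean runs of the same isolates.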